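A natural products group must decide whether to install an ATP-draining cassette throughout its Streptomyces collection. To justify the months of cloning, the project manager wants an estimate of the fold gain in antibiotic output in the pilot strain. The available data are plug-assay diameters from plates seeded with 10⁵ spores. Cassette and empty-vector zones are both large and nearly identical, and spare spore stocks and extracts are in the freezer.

The estimate follows from how a zone arises. As a simple model, write the control's antibiotic concentration as B and the cassette strain's as B + E, where E is the cassette's contribution.

Diameter follows roughly d = a + b·log₁₀(C), with C the concentration. Subtracting the two diameters gives Δd = b·log₁₀(1 + E/B), so the fold gain is about 10^(Δd/b).

Crowding can raise B, probably because starvation creates the same energy shortage as the cassette. As B grows relative to E, Δd shrinks towards zero. The existing plates could therefore lead the group to reject a useful cassette.

It follows that B must be kept low. Replate at about 10³ viable spores on a fixed 20 mL of R2YE without added phosphate, and measure Δd after 72 hours at 28 °C. Obtain b from an extract dilution series, assuming similar active compounds, and check dry biomass for growth differences.

Support for the density effect is slim and inconsistent across laboratories, so test 10⁴ and 10⁵ spores too. Before cancelling the project, compare extracts by LC-MS, which can reveal differences that zones miss.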